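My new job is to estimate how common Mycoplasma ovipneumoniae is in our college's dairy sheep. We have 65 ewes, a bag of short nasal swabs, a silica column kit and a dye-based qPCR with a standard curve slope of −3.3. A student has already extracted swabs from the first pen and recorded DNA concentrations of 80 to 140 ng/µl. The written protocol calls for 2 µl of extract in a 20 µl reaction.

The biggest decision comes before the plate. Nasal swabs can miss most carriers however I treat the DNA, so I will ask our vet for nasopharyngeal samples, which give more target, less background and less inhibition. That means a long swab passed ventromedially, with depth judged from nostril to inner eye corner.

Next is the template. The student's extracts would put around 200 ng in each reaction, which is a warning sign, although no cutoff is validated. Columns can leave enough inhibition to silence true positives, and a tenfold dilution may uncover several times as many. Every extract therefore gets one neat well and one at 1:10, and a correct melt peak with amplification in either counts.

Diluted Cq minus neat Cq should be 3.3; much less means inhibition. The worst samples will have no neat Cq, so I must also tally those found only after dilution against those found only neat. Support for the size of the gain is thin. If I see normal shifts and no rescues, I will return to neat DNA.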